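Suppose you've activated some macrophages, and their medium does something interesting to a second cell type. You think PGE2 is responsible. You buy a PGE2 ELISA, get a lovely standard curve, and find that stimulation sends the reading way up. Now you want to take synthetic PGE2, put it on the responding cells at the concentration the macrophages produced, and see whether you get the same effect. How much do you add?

A lipid specialist would notice the words "activated macrophages." Those cells release a whole family of cyclooxygenase products, including PGD2 and thromboxane, and you've asked an antibody to pick out one. The kit can read notably high, probably because it counts some relatives too. Would a cyclooxygenase inhibitor expose that? No, because it removes the whole family.

So when the actual amount matters, use isotope-dilution liquid chromatography with tandem mass spectrometry, or LC-MS/MS.

First, snap-freeze your cell-free medium right away, saving matching aliquots for ELISA. Second, put in a known amount of deuterated PGE2-d4, around 2–3 ng per mL. It goes in before extraction so that it suffers the same losses as your PGE2. Third, extract with acidified isopropanol plus hexane, follow with more hexane, and end with chloroform plus methanol. Pool those organic layers, dry them down, and dissolve what's left in 100 µL methanol.

Fourth, use a C18 column and negative mode, watching m/z 351.2 to 271.1 for PGE2 and 355.2 to 275.1 for the label. Be careful here, because PGD2 gives the same transition as PGE2. You need authentic standards to prove that they separate. Fifth, insist on signal-to-noise of at least five and at least seven points across each peak. Sixth, turn the unlabeled-to-labeled area ratio into nanograms with that run's standard curve, and divide by your starting volume. Each ng/mL is 2.84 nM, and there's your dose.

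Run medium blanks and known spikes as well. And since labs disagree about this bias, test it yourself by dividing ELISA by LC-MS/MS for each pair. A ratio near one supports the kit for those cells and that treatment only.

What if you have no instrument? Call your reading immunoreactive prostaglandins, assume it's probably an upper estimate, and step down threefold across a hundredfold range. Just don't claim you've matched the dose.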